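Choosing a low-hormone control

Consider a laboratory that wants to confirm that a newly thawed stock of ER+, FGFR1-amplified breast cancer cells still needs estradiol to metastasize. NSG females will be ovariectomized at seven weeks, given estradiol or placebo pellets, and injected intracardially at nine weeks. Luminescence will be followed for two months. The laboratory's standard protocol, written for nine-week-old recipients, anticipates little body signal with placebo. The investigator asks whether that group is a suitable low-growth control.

An estrogen requirement describes a cell line in a particular host. It becomes a poor guide when it is measured in young mice and applied to mice older than a year, which can support extensive extracranial and brain disease without estradiol, even after ovariectomy. Here the recipients are nine weeks old, as the protocol assumes, and will be only about four months old at the end. The established expectation applies, and the placebo group is a suitable control.

The experiment therefore proceeds in the ordinary way. Randomize the animals to pellet type and inject both groups from the same cell preparation. Image weekly with a fixed interval after luciferin, measuring head and body separately against a tumor-free mouse. Compare the change in signal over time between groups, apply the usual humane endpoints, and confirm involved organs at necropsy.

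Strong body growth with estradiol and little with placebo supports the conclusion that the stock retains its requirement in young hosts. Some brain lesions may still occur with placebo, and they do not by themselves indicate a faulty stock.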